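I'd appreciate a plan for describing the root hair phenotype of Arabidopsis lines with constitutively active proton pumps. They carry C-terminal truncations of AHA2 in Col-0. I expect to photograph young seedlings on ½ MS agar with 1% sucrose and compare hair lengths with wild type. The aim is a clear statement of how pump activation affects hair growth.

Most people would begin with standard plates containing 0.5 g/L MES and simply compare the means. They would find shorter hairs in the activated lines and conclude that pumping inhibits hair growth. The shortening happens because these roots acidify the poorly buffered medium. On 10 mM MES the order reverses and their hairs outgrow wild type, so the essential thing is to use both media side by side.

First, make one batch with 0.5 g/L MES, about 2.5 mM, and another with 10 mM. Titrate both to pH 5.7. Bring them to the same potassium concentration so that you can attribute differences to buffering.

Second, sow wild type and your lines on several plates from each batch, and grow them together.

Third, pick one scoring age for the whole experiment. Stay near 2.5 to 3.5 days, as the effect is established at the earlier age on strong buffer and the later on standard plates. Older seedlings may behave differently.

Fourth, measure in the region where hairs have completed their growth. Activated lines have a faster start and an earlier stop on standard plates, so growing hairs are a poor guide.

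Fifth, fit a model containing genotype, buffer and genotype × buffer, entering one value per seedling or plate. The last term tells you whether the pump's effect changes with the medium.

Sixth, grow wild type across a range of starting pH values from 5.7 down to 5.0 to gauge the contribution of acid alone. A steady decline in length shows that this control works.

If extra MES makes no difference to the genotype effect, confirm by microelectrode that it controls pH at the root surface, then look elsewhere for the cause. If the effect weakens or switches direction, retain both media and state the phenotype separately for each, as a buffering-dependent response.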